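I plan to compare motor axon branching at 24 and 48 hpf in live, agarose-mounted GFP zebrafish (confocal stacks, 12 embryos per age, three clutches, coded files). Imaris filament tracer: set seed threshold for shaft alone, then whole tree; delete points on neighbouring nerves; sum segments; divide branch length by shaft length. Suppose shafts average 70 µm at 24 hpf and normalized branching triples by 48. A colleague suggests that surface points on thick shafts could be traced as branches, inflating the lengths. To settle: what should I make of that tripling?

Let's draw a shaft as a tube and see what the tracer could do to it. With the seed threshold lowered to capture fine branches, points can land on the tube's bright surface and be joined to the centreline as false spurs. Coding the files won't remove that, and older, thicker nerves could collect more of them. So your colleague's mechanism is reasonable, but we need to know how much length it can supply.

A spur running from centreline to surface is about one radius long, roughly 1 to 2 µm. For illustration, let's give our 70 µm shaft 35 µm of branches, a ratio of 0.5, and let it grow to roughly 140 µm by 48 hpf. Unchanged branching would give 70 µm of branches, whereas tripling gives 210 µm. To fake the extra 140 µm, we'd need around 70 to 140 additional spurs per nerve, or a false track running its entire length. Either would be conspicuous while we were deleting points on neighbouring nerves. Ten stray spurs would add only 10 to 20 µm, which matters much more to a branch count than to summed length. Shaft growth also enlarges our denominator, so elongation alone works against the increase.

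We should also ask what one traced tree represents. Secondary motor axons join the primary axons over this period, so a general motor neuron reporter shows us a bundle. That affects our wording, but extensive branching into the muscle is just what we expect at these ages.

We should therefore read the tripling as a real developmental increase in branch length per unit shaft, with surface spurs a minor error. We can report shaft and branch lengths separately and show a few trace overlays, describing the result per nerve unless the line labels single axons.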